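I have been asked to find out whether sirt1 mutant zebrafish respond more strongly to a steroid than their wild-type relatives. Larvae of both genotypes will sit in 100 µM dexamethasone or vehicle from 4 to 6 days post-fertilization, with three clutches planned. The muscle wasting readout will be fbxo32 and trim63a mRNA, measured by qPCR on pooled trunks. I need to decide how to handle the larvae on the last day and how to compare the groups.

This dose and schedule remind me of a problem with phalloidin staining. After two days of dexamethasone, the fibers generally look intact, so anyone counting detachment may have nothing to count. For that job, a final hour at 39 °C is a workable way to expose susceptibility, with vehicle and unheated controls alongside.

My readout, though, is mRNA. Dexamethasone induces both genes by itself, even while the fibers look normal, so the signal I need will be there at ordinary rearing temperature. Heating would add a second stress and confound the expression comparison. The usual collection is the right one.

1. I will divide each genotype from each clutch between drug and vehicle, matching solvent concentration, volume and larval density.
2. All dishes will stay at 28.5 °C throughout, and I will renew their solutions on the same schedule.
3. On day 6, I will euthanize larvae straight from treatment, alternating among groups so that collection time does not follow genotype. Equal numbers of trunks will go into each tube and be frozen immediately.
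4. I will extract RNA, remove genomic DNA and reverse-transcribe equal amounts. The qPCR plates will include no-template and no-reverse-transcriptase controls.
5. After checking primer efficiencies and confirming that my reference genes are stable under the drug, I will calculate ΔCt as target Ct minus mean reference Ct.
6. Within each genotype and clutch, ΔΔCt will be drug ΔCt minus vehicle ΔCt. With efficiencies near 100%, fold induction is 2^(−ΔΔCt).
7. I will compare ΔΔCt between genotypes, using clutches as the biological replicates, and show the vehicle levels too in case the baselines differ.

The conclusion will concern atrophy gene induction, which is what I was asked to measure. I am going ahead with direct collection from 28.5 °C.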